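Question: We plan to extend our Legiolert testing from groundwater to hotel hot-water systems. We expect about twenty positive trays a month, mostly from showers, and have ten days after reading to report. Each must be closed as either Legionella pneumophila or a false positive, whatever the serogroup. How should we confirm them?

Best answer: With only two outcomes, whatever lacks your chosen marker becomes a negative, including real cases that don't display it. Neuroscientists hit this when neurons silenced by an enzyme make too little fluorescent label to be seen, and get counted as active.

Your customary labels would be cysteine dependence and latex agglutination. In groundwater, some L. pneumophila inexplicably grow sparsely without cysteine, even on subculture, and miss both serogroup 1 and 2–14 latex. In hot water that's only a suspicion, but it would mean wrongly clearing a hotel.

So allow a third, presumptive category for typical colonies with that pattern. Resolve them by mip qPCR or duplicate MALDI-MS, with one score above 2.00, before closing the tray. Testing those rejects should also show whether your systems carry such strains.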